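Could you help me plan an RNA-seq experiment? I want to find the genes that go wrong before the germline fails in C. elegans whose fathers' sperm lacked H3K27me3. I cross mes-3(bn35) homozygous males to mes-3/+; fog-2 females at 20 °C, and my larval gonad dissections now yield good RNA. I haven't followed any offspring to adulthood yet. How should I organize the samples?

Change the mothers before collecting, or you may sequence germlines that were never going to fail. This sterility reportedly needs mothers that are both mes-3/+ and fem-2(ts), so fog-2 may remove part of the sensitization.

Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Move L4 hermaphrodites to 24 °C, take their GFP-positive daughters as mothers, and confirm that these cannot self. From the 15 °C stock, pick GFP-negative males for unmarked sperm and their GFP-positive brothers for marked sperm. Mate and rear at 15 °C.

Collect four groups, covering both sperm types in both homozygous and heterozygous offspring, from at least three independent experiments. Let siblings from every batch reach adulthood. Make libraries once you see mostly sterile hermaphrodites from unmarked sperm and mostly fertile controls. Do not use heterozygotes as a rescued reference, because roughly three quarters of them should be sterile too.

The evidence for the background requirement is thin, so you can test fog-2 alongside, with matched temperatures. Report your gene list with the maternal genotype and temperatures, since it may not apply to wild-type worms.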